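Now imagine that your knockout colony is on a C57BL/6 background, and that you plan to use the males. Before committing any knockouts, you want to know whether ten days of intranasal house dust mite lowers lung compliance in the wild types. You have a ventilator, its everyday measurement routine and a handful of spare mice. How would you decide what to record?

Take your cue from female BALB/c mice. Soon after repeated mite exposure, their compliance barely changes by oscillometry, dips in partial pressure–volume loops, and drops about a third in full-range loops from degassed lungs. So an everyday routine can miss a lot.

That isn't established for your males or your strain, so check. In a few exposed and control animals, run your routine first. Then, under deep anesthesia, degas by oxygen absorption, which is terminal. Inflate to 40 cmH₂O and deflate to −10. Compare the percentage deficits, choose your maneuver accordingly, and tie your conclusion to it.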